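What happens when a negative control does harm of its own? The inhibitor CLR01 has a supposedly inactive analogue, CLR03. In serum-free fibroblasts, the analogue lowers viability, for unknown reasons, at doses where the inhibitor does not. Any signal needing healthy cells then falls in the control wells, making real inhibition look feeble. In general, whatever a comparator does in the treatment's direction is deducted from the treatment's apparent effect.

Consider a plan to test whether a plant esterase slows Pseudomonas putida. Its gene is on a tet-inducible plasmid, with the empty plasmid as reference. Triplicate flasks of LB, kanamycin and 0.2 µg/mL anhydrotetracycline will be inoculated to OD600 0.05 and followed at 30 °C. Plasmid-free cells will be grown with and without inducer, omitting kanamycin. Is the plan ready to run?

The reference strain is never seen without inducer, so any handicap from induction would pass for normal growth. The induced empty plasmid corresponds to CLR03, the esterase to CLR01, and turbidity to the cell signal. A handicapped reference would make the esterase seem milder than it is.

There is a specific reason for suspicion. In E. coli, anhydrotetracycline given at inoculation can slow cells with an empty tet-inducible vector while leaving plasmid-free cells unharmed, so the plasmid-free flasks offer no assurance. The cause is unknown. Whereas the fibroblast problem is managed by dose, this one is avoided by inducing at OD600 0.5, which still reveals growth arrest.

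That density may not transfer to P. putida, so run a pilot first. Split empty-plasmid cultures at 0.1, 0.25 and 0.5 into inducer and solvent. Test the esterase at the earliest density where those curves overlap, keeping the solvent halves.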